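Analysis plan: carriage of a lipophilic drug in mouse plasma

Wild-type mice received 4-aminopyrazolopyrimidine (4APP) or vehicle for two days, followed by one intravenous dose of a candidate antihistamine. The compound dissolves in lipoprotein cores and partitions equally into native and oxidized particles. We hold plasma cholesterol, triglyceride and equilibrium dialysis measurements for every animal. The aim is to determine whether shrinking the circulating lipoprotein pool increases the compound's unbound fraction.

Cholesterol will serve as the check on depletion. That choice would be unsafe if the exposure of interest were oxidized LDL, because treated mice can carry half as much LDL with roughly twice the oxidation per unit, leaving the oxidized total unchanged. Here the compound enters particles regardless of their oxidation. The relevant exposure is the overall lipoprotein pool, so no oxidation assays or additional genotypes are needed.

The analysis will proceed as follows.

1. We will express each animal's cholesterol relative to the vehicle mean and accept depletion if the group difference exceeds what assay imprecision and control variation would explain. Triglycerides will provide supporting evidence.
2. We will calculate the unbound fraction as the buffer concentration divided by the plasma concentration at dialysis equilibrium.
3. We will compare log unbound fractions between groups, with the mouse as the unit, and report their ratio with a 95% confidence interval.
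4. We will plot unbound fraction against cholesterol. An inverse relationship would support carriage by lipoproteins.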